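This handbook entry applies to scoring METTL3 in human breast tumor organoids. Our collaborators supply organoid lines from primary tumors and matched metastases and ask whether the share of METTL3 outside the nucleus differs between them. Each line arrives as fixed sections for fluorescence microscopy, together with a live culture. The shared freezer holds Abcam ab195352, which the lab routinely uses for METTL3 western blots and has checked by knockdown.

1. **Stain sections with Proteintech 15073-1-AP.** This choice matters most. Our stock ab195352 sees both pools on denaturing blots but gives little cytoplasmic immunofluorescence even when the protein is there. Lines with different distributions could all score as nuclear. Passing a knockdown test does not exclude this, since unseen protein has no signal to lose.

2. **Set the dilution using control and METTL3-depleted material.** Process both like the specimens and seek the greatest separation in nucleus and cytoplasm alike. Diffuse background could otherwise earn a false cytoplasmic score.

3. **Embed a positive control pellet.** Expose breast cancer cells to 5 mM aspirin with 3 mM nicotinamide for 24 hours to encourage cytoplasmic accumulation. A dark specimen is uninformative unless this pellet's cytoplasm stains.

4. **Fractionate the live organoids and control cells.** Probe whole-cell, nuclear and cytoplasmic lysates for METTL3 and compartment markers. This measures location independently of staining, while the markers reveal cross-contamination.

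5. **Add a tagged reference where practical.** Re-express tagged METTL3 in depleted cells and process them identically. Matching shifts in tag and METTL3 staining show that detection survives your preparation.

6. **Score only after the positive control passes.** For each cell, use (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Send collaborators both intensities as well, because a ratio conceals which compartment changed.

7. **Compare trends with the blots.** Exact values need not match. Withhold scores if clean fractions show extra cytoplasmic METTL3 that the sections lack. If only ab195352 is on hand, report distribution from the fractions, since its images cannot be corrected.

8. **Revalidate for each lot and cell type.** Support for this antibody choice is confined to one laboratory and may not carry over to sections. Do not assume that antigen retrieval restores cytoplasmic detection by ab195352, as that has not been established.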